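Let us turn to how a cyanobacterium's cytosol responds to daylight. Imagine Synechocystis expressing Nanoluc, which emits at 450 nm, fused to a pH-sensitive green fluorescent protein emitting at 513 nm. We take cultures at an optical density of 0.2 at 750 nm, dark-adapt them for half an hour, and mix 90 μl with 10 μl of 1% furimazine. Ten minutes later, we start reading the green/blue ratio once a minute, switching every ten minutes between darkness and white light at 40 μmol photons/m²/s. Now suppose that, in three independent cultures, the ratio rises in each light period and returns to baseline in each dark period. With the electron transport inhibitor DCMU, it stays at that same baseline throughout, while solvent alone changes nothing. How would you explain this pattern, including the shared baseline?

The sensor works by energy transfer from Nanoluc to GFP, whose green emission increases as its chromophore loses a proton. Such ratiometric methods were largely developed in unpigmented cells and assume that both colours escape in fixed proportions. Synechocystis contains chlorophyll and carotenoids that preferentially absorb blue light, so the absolute ratio may be inflated. To mimic this response, however, absorption would have to change substantially and reversibly within minutes, whereas pigment content changes over hours. Delayed chlorophyll emission is light-dependent, but lies near 680 nm and beyond, well outside both channels.

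The method also assumes that illumination leaves the reporter chemistry alone. Here, light generates oxygen, which Nanoluc uses, and furimazine may decay during the run. Both chiefly alter total brightness, which cancels in the ratio. The flat DCMU trace under the same illumination also argues against lamp leakage or direct photochemistry of the sensor.

The shared baseline could conceivably be the sensor's acidic floor, concealing a difference between darkness and DCMU. That would require the cytosol to lie well below the probe's pKa. A dark cytosol near neutrality should be within the working range of a typical pH-sensitive GFP, so no such explanation is needed.

The pattern is best explained by reversible alkalinisation of the cytosol driven by photosynthetic electron transport. In light, protons are moved from the cytosol into the thylakoid lumen, with proton export and bicarbonate use for carbon fixation also contributing. In darkness, these light-driven fluxes stop and pH relaxes to the level maintained by respiration and ion transport. DCMU blocks photosystem II at the QB site while leaving respiration running, so treated cells remain at essentially that same dark pH even when lit. Any remaining cyclic flow around photosystem I is evidently insufficient to produce a detectable rise under these conditions.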